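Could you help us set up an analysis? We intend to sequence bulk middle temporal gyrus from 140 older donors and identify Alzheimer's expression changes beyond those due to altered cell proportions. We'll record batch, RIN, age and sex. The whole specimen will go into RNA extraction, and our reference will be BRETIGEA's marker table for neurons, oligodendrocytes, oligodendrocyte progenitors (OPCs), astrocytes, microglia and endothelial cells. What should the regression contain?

Some of your predictors will be recorded facts, while others will be constructed from published signatures. A constructed predictor is trustworthy only if its components carry a shared signal in your material. The arithmetic goes through regardless, so an unreliable one looks just like a good one.

Among your six signatures, expect that problem with OPCs. In older cortex the typical correlation between two OPC markers is about 0.1, whereas microglia reach about 0.4 and neurons 0.7–0.8. Swapping markers also changes the OPC estimate. We don't know the cause, or how much the term would disturb your results, but readers would wrongly assume that progenitor proportions had been reliably accounted for.

Leave OPCs out by default, and fit expression with no prior covariate correction:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

Let two checks make the final choice. One is the median pairwise Pearson correlation within each type's top 100 markers, where about 0.4 or more is encouraging and 0.1 is not. The other is agreement among 100 composition estimates, each from 50 markers randomly picked from the top 500 (for OPCs, 25 from 250). Don't substitute a score's correlation with its own markers, which is circular. Remove any type that is weak on both checks, and use SVD scores for the rest.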